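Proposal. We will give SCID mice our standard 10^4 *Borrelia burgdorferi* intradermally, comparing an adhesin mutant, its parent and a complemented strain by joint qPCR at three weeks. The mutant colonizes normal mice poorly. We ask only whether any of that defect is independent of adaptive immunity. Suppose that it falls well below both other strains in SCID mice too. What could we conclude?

Review. A stray mutation is the obvious worry, but recovery of the complemented strain would dispose of it.

The design also applies one generous input to a forgiving system. Where output nears its limit, large losses look small. Cells stripped of most of a constantly active receptor can still signal strongly, probably because a little nearly saturates the pathway. Likewise, 10^4 organisms can let a poor colonizer match its parent in SCID mice, probably as burdens level off.

To mislead you, however, that effect must erase the difference. It may well narrow yours, but it cannot create one, and you ask only whether one exists.

Go ahead at the standard dose, with no titration. If the strains separate as supposed, conclude that the adhesin contributes something independent of adaptive immunity, while leaving open an additional role in evading it.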